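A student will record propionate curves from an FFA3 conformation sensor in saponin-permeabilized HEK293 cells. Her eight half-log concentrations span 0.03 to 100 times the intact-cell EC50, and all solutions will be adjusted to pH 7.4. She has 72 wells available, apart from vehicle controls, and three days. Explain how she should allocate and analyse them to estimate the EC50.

Model answer: Acidification by the agonist can be dismissed, because the pH is matched. The design does take its range from whole cells into opened ones, and where such a change weakens binding, replicates merely repeat an incomplete curve. Prostanoid sensors can lose five- to tenfold potency after permeabilization, and 10- to 30-fold in membranes, although the cause is unknown and laboratories' findings differ, so work on those receptors needs a check.

The problem arises only with a receptor that is sensitive to disruption. Hers is FFA3, whose sensor keeps its potency under these conditions, so no wells need go to a wider range. She should run all eight concentrations in triplicate on each day, using a fresh preparation each time. After subtracting vehicle, she should fit each day separately, and report the mean log EC50 and its confidence interval, with n = 3.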